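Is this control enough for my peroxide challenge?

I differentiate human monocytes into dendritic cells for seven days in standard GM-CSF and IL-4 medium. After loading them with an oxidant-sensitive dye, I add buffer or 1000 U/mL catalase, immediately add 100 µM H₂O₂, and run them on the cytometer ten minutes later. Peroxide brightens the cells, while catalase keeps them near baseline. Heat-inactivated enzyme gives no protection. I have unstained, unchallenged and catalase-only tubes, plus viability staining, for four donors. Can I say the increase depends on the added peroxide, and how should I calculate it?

Yes, the straightforward reading holds. Catalase becomes harder to interpret when cells live with it for days, as they would if it were present throughout differentiation. They can then adapt and show more intracellular oxidant signal even as medium peroxide falls. Your cells differentiated in standard medium and met the enzyme for only ten minutes. It is simply destroying the peroxide you added before much can enter them.

You can analyze the tubes you already have.

1. Gate live single cells consistently across conditions. Check that viability is comparable, since damaged cells can lose dye or stain abnormally.
2. Take the median fluorescence of each tube and subtract its matching unstained background. Confirm that the brightest samples remain on scale.
3. For each donor, divide the corrected peroxide value by the corrected unchallenged value. This is the fold response to the challenge.
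4. Calculate the fraction prevented as 1 − (catalase with peroxide − catalase alone)/(peroxide alone − unchallenged). A value near one means that catalase removed nearly all of the response.
5. Show the heat-inactivated condition alongside these values. Its failure to protect supports a requirement for enzyme activity and argues against an effect of added protein.
6. Plot the paired values for all four donors, treating the donor as the replicate. Check that acquisition times were matched, because oxidized dye can accumulate while tubes wait.

You can then write that acute H₂O₂ exposure increased the intracellular oxidant signal and that active extracellular catalase prevented the increase. Keep the word "signal", since a general oxidant dye does not measure intracellular H₂O₂ concentration. You do not need intracellular antioxidant arms or a differentiation time course to support that claim.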